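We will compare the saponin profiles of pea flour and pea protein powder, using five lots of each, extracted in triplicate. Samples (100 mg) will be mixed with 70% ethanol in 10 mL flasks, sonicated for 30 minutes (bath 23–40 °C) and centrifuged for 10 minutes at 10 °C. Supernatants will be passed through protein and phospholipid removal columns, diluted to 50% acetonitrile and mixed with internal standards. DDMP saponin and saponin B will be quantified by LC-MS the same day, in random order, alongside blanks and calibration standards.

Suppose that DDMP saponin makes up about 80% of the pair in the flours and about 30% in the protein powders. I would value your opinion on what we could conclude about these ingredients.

The main thing to weigh is that DDMP saponin converts to saponin B with heat, so sonication could create some of the B you measure. Going from 80% to 30% would require about 60% conversion in 30 minutes, a half-life of roughly 20 minutes. Your flours retain 80% after the same treatment, so even if all their B were an artefact, the half-life would exceed 90 minutes. In 70% ethanol at no more than 40 °C, I would expect only a few percent conversion. Residual alkali in the powders could speed this up, but at about 10 mg/mL it is unlikely to close that gap.

The cleanup columns could also favour one form before the standards are added. However, roughly 1 mg/g of saponin gives only about 10 µg/mL, so saturation is unlikely, and the DDMP-to-B ratio differs about ninefold, far beyond plausible matrix-dependent selectivity.

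You can conclude that the ingredients really differ: these flours contain mainly DDMP saponin and these powders mainly saponin B. That fits conversion during manufacture, through heat or alkaline extraction, although identifying the step would need matched process samples. The proportions alone do not tell you which ingredient contains more total saponin.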